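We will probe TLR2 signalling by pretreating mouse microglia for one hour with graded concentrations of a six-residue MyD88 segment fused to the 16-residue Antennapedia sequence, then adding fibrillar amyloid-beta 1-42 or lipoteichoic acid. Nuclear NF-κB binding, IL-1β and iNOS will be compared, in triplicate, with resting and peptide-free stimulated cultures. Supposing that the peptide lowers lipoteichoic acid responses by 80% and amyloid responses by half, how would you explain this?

My first question is what separates the treated cultures from the peptide-free ones. They receive the MyD88 segment, but also a cationic carrier making up 16 of the 22 residues, and nothing in the comparison cancels that. The carrier could disturb the cells or bind anionic lipoteichoic acid. To explain the result alone, though, it would have to remove most of one response and half of another. Antennapedia is generally well tolerated and has little effect on such signalling at low micromolar doses, so I think that is unlikely unless inhibition appears only at the highest concentrations or alongside cell loss. A carrier fused to a scrambled segment, with a viability measurement, would check this.

I also wonder whether the two percentages are comparable. A stronger stimulus can be harder to inhibit, so I wouldn't conclude that exactly half of the amyloid response runs through TLR2. Still, the direction fits the biology: lipoteichoic acid depends heavily on TLR2, whereas fibrillar amyloid also engages TLR4, CD36, RAGE and other receptors.

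My likeliest explanation is that the segment enters the microglia and acts as a decoy, hindering MyD88 recruitment to the TLR2 complex and so lowering NF-κB activation, IL-1β and iNOS. The lipoteichoic acid response largely collapses because it has few alternative routes, while amyloid retains about half its effect through other pathways and any incompletely blocked TLR2 signalling. Before calling the peptide selective for TLR2 over MyD88 signalling generally, I would test another MyD88-dependent stimulus, such as CpG DNA.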